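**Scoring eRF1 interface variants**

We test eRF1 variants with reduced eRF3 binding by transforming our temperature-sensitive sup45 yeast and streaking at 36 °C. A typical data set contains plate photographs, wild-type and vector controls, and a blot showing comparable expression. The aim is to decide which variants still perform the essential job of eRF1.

Score every variant with the host's eRF1 removed.

1. Shuffle identical constructs into the sup45 deletion strain, because inactivated eRF1 may monopolize eRF3 and make well-expressed weak binders seem defective.
2. Verify removal with a blot that separates the two proteins, since leftovers could still compete.
3. Streak at 36 °C, so temperature cannot explain differences. Assign persisting defects to the variant.
4. Include variants that rescued well, because residents can mask faults in proteins that self-associate.
5. Compare both hosts yourself, as published experience is inconsistent.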